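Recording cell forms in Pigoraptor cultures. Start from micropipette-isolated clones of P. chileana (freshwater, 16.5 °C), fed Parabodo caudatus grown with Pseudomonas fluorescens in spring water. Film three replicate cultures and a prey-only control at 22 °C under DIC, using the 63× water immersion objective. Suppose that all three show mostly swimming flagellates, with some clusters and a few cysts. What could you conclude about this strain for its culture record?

The first question is whose cells are being recorded, because the food is itself a swimming flagellate of broadly similar size and could also contribute resting stages. To overturn the reading, prey would have to be routinely mistaken for predator. That is unlikely under DIC at 63×, since Parabodo has two flagella and a characteristic bodonid shape and motion, whereas Pigoraptor swims with a single posterior flagellum. The prey-only control shows what the prey and bacteria produce alone. Cysts are the least distinctive form, so their attribution rests on comparison with that control or on a filmed transition.

The preparation could also affect form. Pipetting can break loose clusters, glass offers a surface for attachment, and a coverslip can eventually compress cells or restrict oxygen. The immersion water does not touch a covered sample, while spring water is a suitable medium for a freshwater organism. Serious handling damage would appear as rounding, immobility or lysis, which does not fit a mostly swimming population. Walled cysts are also unlikely to arise during brief filming.

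Finally, 22 °C is 5.5 degrees above the isolation temperature, and both warmth and the Pseudomonas-supported food supply could shift the proportions of forms. However, a single field temperature is not a growth optimum, and active swimmers in all three cultures argue against substantial stress. These conditions belong in the record without casting doubt on it.

The entry can therefore state that clonal P. chileana, fed P. caudatus with P. fluorescens in spring water and observed at 22 °C, occurs mainly as swimming flagellates, with some cell clusters and occasional cysts, consistently across three cultures. Culture age and time since feeding should be included. The observations leave open whether clusters arise by aggregation or incomplete separation, and whether other forms occur under other conditions.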